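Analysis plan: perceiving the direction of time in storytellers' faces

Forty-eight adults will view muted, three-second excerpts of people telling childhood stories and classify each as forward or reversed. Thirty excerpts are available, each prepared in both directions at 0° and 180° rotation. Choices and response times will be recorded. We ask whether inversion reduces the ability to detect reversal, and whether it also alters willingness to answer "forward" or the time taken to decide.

All orientation contrasts will be made between blocks. Mixing orientations could itself shift the criterion, if observers equate upright with forward, and could add a switching delay that falls mainly on inverted faces.

Twenty-four observers will begin with the upright block and twenty-four with the inverted block, rotating only at the rest break. Each block will contain all thirty excerpts in both directions, randomly ordered, so blink content is matched. The response window will open at excerpt offset.

Per observer and block, "forward" answers to forward excerpts will define the hit rate H, and those to reversed excerpts the false-alarm rate F. Using the probit transform z, we will derive d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. These measures and mean log response time will each enter an orientation-by-order ANOVA. Both criteria will also be tested against zero, since a general "forward" preference can persist.

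We predict higher upright d′, with little difference in criterion or speed. Evidence for the benefit of blocking is thin, so we will report confidence intervals without assuming that residual differences are zero.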